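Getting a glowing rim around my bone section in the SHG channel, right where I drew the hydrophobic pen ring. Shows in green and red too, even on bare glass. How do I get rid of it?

That's almost certainly the pen's residue fluorescing, since true SHG would appear only at half your laser wavelength.

- For existing slides, keep the scan area inside the ring or mask the rim before analysis. Avoid scanning the ink at high power, as it can burn.
- For new slides, skip the pen and incubate under a Parafilm square in a humid chamber, or use a removable silicone gasket.
- If you need the pen, draw a thin line 3 to 5 mm from the tissue and let it dry fully before adding buffer. Scrape it off before mounting, since some mountants spread it.

A xylene-dampened swab helps with stubborn residue, but use it in the hood and keep it off the section.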